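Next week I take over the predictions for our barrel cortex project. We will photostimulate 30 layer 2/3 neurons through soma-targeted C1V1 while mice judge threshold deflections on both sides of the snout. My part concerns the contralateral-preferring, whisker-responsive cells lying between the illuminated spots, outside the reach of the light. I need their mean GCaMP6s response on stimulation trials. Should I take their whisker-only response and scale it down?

Contralateral preference makes me pause, because there is a case where marking such cells down is a mistake. When they are directly photostimulated during bilateral deflection, their average response equals light alone plus whiskers alone, even though other targets fall short.

My cells lie between the spots and receive no direct drive, so that exception doesn't cover them. Whisker-responsive neighbours lose roughly a fifth of their sensory response during photostimulation, and contralateral-preferring neighbours are among those suppressed. Scaling down is right whatever circuit is responsible.

I'll take their mean on bilateral whisker-only trials, 500–1,000 ms after onset, and multiply by 0.8 as a first estimate. A supposed 0.25 ΔF/F would become 0.20. The most responsive cells lose a smaller fraction, and cells with many activated targets nearby lose more, so I'll refine the factor for this group by dividing its paired mean by its whisker-only mean from interleaved trials. I'm keeping the ordinary discount, starting at 0.8 times the whisker response.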